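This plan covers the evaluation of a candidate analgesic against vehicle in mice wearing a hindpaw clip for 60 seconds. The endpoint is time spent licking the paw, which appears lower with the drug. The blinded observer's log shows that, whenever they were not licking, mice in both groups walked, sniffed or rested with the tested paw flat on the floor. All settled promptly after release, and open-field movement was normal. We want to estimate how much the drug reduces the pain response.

The natural first analysis is to compare licking time between groups, and we will use it. That comparison can mislead when strongly responding mice shake the paw instead of licking it, so that heightened pain resembles relief. Here the log accounts for the time without licking: the paw was on the floor and the mice were behaving ordinarily. Nothing replaced the licking, and no response lingered after release. We will report the difference in mean licking seconds with a 95% confidence interval, treating each mouse as one observation, and interpret a reduction as analgesia.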